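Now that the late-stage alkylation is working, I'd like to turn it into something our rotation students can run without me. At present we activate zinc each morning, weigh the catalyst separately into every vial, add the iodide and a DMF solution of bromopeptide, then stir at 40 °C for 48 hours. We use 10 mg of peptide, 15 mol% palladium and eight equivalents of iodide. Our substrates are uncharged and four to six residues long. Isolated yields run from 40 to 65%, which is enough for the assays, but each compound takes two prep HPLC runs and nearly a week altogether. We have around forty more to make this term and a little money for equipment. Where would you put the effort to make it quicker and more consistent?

Put most of the effort into purification and batching, since your yields are already adequate.

1. Aim for one prep run. Filter, treat with a thiol scavenger, remove salts and solvent on a C18 cartridge, then use a shallow gradient chosen from the analytical trace. Check recovery once.
2. Check solubility. Hydrophobic peptides that dissolve poorly in DMF can stall and debrominate, complicating purification. Compare anhydrous 3:1 and 3:2 DMF/DMSO with DMF on one poor substrate, and adopt the cleanest.
3. Check product, bromide and debrominated peptide at 6, 24 and 48 hours. Overnight may suffice, and if leftover bromide still forces the second purification, try a second catalyst charge.
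4. Make each organozinc separately, titrate it with iodine, and dispense catalyst from a fresh, degassed stock. This removes most of the operator variation.
5. Run batches of eight with a known substrate as a control, following a one-page protocol.

Spend the money on a stirred heating block, an inert gas manifold and a cartridge manifold.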